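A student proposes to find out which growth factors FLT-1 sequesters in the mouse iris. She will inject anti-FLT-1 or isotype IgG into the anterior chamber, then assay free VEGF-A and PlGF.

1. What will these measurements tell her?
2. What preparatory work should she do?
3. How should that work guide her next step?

1. Free levels reveal a bound pool only if the antibody releases it, so flat values alone exclude nothing. On preloaded mouse FLT-1-Fc plates, anti-FLT-1 lowers VEGF-A signal but leaves PlGF-2 signal, whose attachment to receptor or plate is still in question.
2. She should preload each ligand into receptor-Fc and Fc-only wells, maintain it while adding tissue-level antibody or isotype, wash, and compare signals after Fc-only subtraction.
3. If most receptor-dependent signal disappears, she can interpret that ligand's iris values. Otherwise, she should try depleting FLT-1 or measure its complexes.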